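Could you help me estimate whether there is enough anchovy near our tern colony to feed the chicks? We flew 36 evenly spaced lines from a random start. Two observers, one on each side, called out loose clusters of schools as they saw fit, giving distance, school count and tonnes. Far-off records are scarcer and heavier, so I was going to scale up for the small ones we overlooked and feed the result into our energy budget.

Records like yours can arise without anything being overlooked. A cluster beneath the aircraft gets divided between two observers, while a similar one far away becomes a single heavy entry. A detection function reads that as loss, even with size as a covariate. If it wrongly fits a probability of two-thirds, your terns gain 50% more food on paper.

So first add up schools and tonnes within equal-width distance bands, and plot both beside record counts and mean cluster size. Resample whole lines to see whether a few giant clusters could be masking a decline.

If the totals hold level out to a distance w, treat that range as a strip. Density is the tonnage inside it divided by 2wL, where L is the length searched. Count only schools inside the boundary, since including whole straddling clusters inflates density. Bootstrap lines for an interval and check narrower widths. If totals drop, narrow the strip or model detection, ideally school by school.

Your energy budget needs absolute biomass, so you also need surface availability and sighting probability. Without them, you have only a relative prey index.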